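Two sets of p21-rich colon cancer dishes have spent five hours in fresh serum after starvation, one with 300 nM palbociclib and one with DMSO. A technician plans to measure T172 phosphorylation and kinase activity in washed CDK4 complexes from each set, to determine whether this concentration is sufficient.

Cyclin D1 beads collect two pools, so their signal equals p21-bound signal plus p21-free signal. Palbociclib lowers the first term but apparently raises the second, even where p21-bound complexes originally predominated. Since washing should remove the drug, total activity, like T172 phosphorylation, can stay level. Beads against p21 miss the second pool and show a decrease. Therefore, run both precipitations, normalize to recovered CDK4, and judge the dose by phospho-pRb over total pRb in whole lysate. Evidence for this shift is thin, so check that cyclin D1-associated activity survives p21 depletion.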